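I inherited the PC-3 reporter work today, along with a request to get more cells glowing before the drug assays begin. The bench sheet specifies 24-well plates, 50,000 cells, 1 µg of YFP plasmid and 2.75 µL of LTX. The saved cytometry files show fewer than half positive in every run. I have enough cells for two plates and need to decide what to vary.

My instinct is to add plasmid, but PC-3 takes it up readily and answers with interferon, which may hold expression down. A tenth of our dose could work considerably better. I'll run triplicates at 1, 0.5, 0.25, 0.1 and 0.05 µg, all with the full 2.75 µL of lipid. I won't pad with empty vector, since that restores the foreign DNA load. The benefit isn't established for our construct, so I'll read positives, brightness and live counts at 24 and 48 hours, then keep the lowest dose that matches the best positive fraction.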